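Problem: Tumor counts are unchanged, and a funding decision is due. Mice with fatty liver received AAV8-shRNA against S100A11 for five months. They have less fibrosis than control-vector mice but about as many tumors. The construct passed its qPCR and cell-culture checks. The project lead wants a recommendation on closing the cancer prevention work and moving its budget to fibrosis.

Action: Before deciding, blot treated and control livers for S100A11 and S100A10 with paralog-specific antibodies. Prolonged S100A11 silencing can lower S100A10 protein unnoticed by qPCR or brief cultures. That loss reduces fibrosis and promotes tumors in fatty liver, so it could bias both halves of your decision.

If S100A10 is down, postpone closure and restore it during knockdown, because masking remains unproven. Add an S100A10-only knockdown group too. Labs report opposite effects on steatosis, so check the direction in your model. Meanwhile, attribute outcomes to the treatment.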